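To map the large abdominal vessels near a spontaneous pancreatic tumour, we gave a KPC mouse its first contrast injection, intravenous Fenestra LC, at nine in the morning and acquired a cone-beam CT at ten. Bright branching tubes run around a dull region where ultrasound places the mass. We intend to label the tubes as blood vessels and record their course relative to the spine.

A voxel brightens in proportion to its iodine content, which has two sources. We can write enhancement ∝ (blood fraction × blood iodine concentration) + (tissue fraction × tissue iodine concentration).

The first term is large soon after injection, while the agent circulates. The second grows slowly in a KPC tumour. By about 24 hours it can make patches as bright as liver, and it can persist for at least six days. On a next-day scan, or after a dose earlier that week, bright spots around the mass could therefore be tumour itself.

This image was taken one hour after the animal's first dose. There has been little time for accumulation, and there is no residue from an earlier injection. The expression near the tumour reduces to its blood term, so the ordinary vascular reading is right.

Start from the aorta, vena cava and portal vein, and follow each bright branch through consecutive slices. Label the continuous tubes as vessels and record their positions against the vertebrae, as intended.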